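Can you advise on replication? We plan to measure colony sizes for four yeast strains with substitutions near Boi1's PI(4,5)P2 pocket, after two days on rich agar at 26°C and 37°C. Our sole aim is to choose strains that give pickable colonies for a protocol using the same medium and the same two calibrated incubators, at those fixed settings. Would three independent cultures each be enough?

Two widely spaced settings can hide trouble between them if the higher one prompts the cell to compensate. Some Boi1 mutants fail at 35°C despite growing at 37°C, possibly helped by a heat-driven rise in PI(4,5)P2, so a search for conditional alleles needs a middle temperature.

Your strains might do this too. It only produces a wrong answer, though, when someone draws conclusions about untested temperatures, and you are testing exactly the two that you will use. A colony that grows with help from extra lipid is just as pickable.

Three cultures are reasonable for this purpose. Plate each at both settings beside wild type, treat the culture as the replicate, and choose strains that reach a usable size every time at 26°C and at 37°C.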